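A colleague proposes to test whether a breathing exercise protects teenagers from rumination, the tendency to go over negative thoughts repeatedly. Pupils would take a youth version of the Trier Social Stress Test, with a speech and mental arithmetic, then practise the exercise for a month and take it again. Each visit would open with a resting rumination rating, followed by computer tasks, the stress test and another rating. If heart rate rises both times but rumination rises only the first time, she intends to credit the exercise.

A simple before-and-after comparison cannot separate the exercise from taking the test twice. In healthy young adults prone to rumination, a repeat after six weeks takes reliable increases from around 40% to almost none, counted from a rest before control tasks and brain stimulation, while heart rate still responds. That isn't established for teenagers, but anything similar would make a useless exercise look effective.

She should pilot two visits without training, rating rumination after matched 7-minute rests before and after stress, and immediately before the speech. For both baselines, she should divide each pupil's change by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is scale reliability, holding this divisor constant across visits. She should then plot scores and count results above 1.96, below −1.96 and between, by visit and rumination tendency. Error contributes about 2.5% per tail.

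A rise only from the unrested, immediate rating warrants reporting both results. Failure requires no mean rise and near-chance increases against both. For the main study, she should randomize pupils to exercise or control and, unless both pilot visits rise similarly, stress them once, after training.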